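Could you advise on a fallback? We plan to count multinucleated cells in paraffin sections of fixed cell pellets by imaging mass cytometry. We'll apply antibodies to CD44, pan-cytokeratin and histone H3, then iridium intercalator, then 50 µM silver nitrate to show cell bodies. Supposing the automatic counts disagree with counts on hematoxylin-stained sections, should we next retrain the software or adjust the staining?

Start with the staining, because your count relies on one stain being undisturbed by another applied over it. An instrument may distinguish two labels perfectly while the reagents deposit together on the slide. Such a deposit is real signal in both channels, and software can take it for the object being counted.

For you, an iridium-bearing speck inside a cell outline could become a second nucleus, inflating the multinucleated fraction.

Silver nitrate applied after iridium intercalator can form flakes containing both metals, even at 10 µM. Nobody has established why, or shown that dilution cures it. Deleting the silver image would leave the false iridium behind, so stain fresh sections without silver. After the antibodies, wash twice in Tris-buffered saline, apply intercalator for ten minutes, wash for five minutes in the same buffer, dip in doubly distilled water and dry overnight. Confirm that iridium follows histone H3, and draw the cell bodies from your CD44 and pan-cytokeratin channels.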